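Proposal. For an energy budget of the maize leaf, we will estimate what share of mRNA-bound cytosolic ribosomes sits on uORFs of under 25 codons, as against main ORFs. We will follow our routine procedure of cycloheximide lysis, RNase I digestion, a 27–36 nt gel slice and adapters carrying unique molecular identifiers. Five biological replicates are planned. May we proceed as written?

Review. PCR duplication would be the standard objection to a counting exercise, but the molecular identifiers answer it.

My concern is that this is a census with an entry requirement. If those who fail the requirement tend to gather in one place, that place is assigned too small a share, however many individuals are counted.

Here a ribosome is counted only if it protects at least 27 nt. One with a vacant A-site protects around 21–25 nt, and these occur even with cycloheximide. Their footprints can be especially common near start codons, while enrichment at stops and in leaders rests on one laboratory's work. Since short uORFs consist of just such places, your budget may allot them too few ribosomes.

As written, then, the slice probably underestimates the uORF share. It might do so only marginally, because short footprints are usually a minor class and results from other laboratories are inconsistent. Your own leaves will have to supply the answer.

Please collect roughly 20–38 nt in all five replicates. Establish that the short reads are ribosomal from their periodicity and from 5′ ends matching those of long reads at stop codons. Calculate the uORF share first from long footprints and then from both classes, state the difference, and carry the combined figure into the budget.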